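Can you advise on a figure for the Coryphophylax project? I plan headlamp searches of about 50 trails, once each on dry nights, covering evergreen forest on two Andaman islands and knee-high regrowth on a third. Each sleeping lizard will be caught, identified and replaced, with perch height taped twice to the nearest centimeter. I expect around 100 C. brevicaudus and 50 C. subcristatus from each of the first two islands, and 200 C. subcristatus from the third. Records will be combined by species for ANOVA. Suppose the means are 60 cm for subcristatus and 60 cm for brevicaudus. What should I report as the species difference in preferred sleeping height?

Let's start with what ANOVA was built for: field plots where treatments were assigned across comparable ground. Comparing pooled species means borrows that assumption, so reading the result as preference requires both species to have had similar perches available.

When we sort our lizards by habitat, that assumption fails. All 200 brevicaudus come from forest, while 200 of the 300 subcristatus come from knee-high regrowth, where they can hardly sleep above roughly 50 cm whatever they prefer.

Is that enough to matter? We can write the subcristatus mean of 60 cm as one third of its forest mean plus two thirds of its regrowth mean. Even if every regrowth animal sleeps at 50 cm, the forest animals must average 80 cm. With a more plausible rough mean of 30 to 40 cm in regrowth, they average 100 to 120 cm. For the species to match in forest, regrowth animals would have to average 60 cm, above the vegetation itself.

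So we shouldn't report a zero difference in preference. The matching means would conceal subcristatus sleeping higher where the two live together, probably by roughly 40 to 60 cm. We get the actual figure from the two forest islands alone, comparing 100 subcristatus with 200 brevicaudus in a model with species, island and their interaction. We then report that contrast and its interval as a difference in perch height used, since we haven't measured availability, and plot heights by species within island, showing the regrowth population separately.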